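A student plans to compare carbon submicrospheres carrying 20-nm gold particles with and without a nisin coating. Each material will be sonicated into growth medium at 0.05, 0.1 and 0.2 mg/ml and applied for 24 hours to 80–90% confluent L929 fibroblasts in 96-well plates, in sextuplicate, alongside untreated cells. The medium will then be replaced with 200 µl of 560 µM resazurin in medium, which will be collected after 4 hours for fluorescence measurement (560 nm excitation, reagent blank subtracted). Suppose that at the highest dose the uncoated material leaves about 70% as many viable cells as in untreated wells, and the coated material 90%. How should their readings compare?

Over 24 hours, a fibroblast has particles settle on it and may engulf some. The medium change removes suspended material but leaves some attached. Surviving cells then spend four hours in fresh medium, reducing resazurin and releasing resorufin. That is too short for regrowth to erase the differences between wells.

Leftover particles could conceivably mimic living cells by fluorescing or reducing the dye. However, 20-nm gold barely fluoresces, carbon emission is generally weak at this excitation, and readily oxidised surface groups have already spent a day in medium. Attached particles also stay behind when the liquid is collected. Closing the gap would require an extra signal equal to a fifth of that from a nearly confluent monolayer, which is implausible.

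Carbon could instead adsorb dye. Each well receives roughly 20–40 µg of particles, only part of which remains, against about 26 µg of resazurin. At a rough capacity of a few percent by weight for medium-coated spheres, losses would be small.

The blank-subtracted readings should therefore be about 70% of untreated for the uncoated material and 90% for the coated, making the coated reading roughly 1.3 times the uncoated one.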